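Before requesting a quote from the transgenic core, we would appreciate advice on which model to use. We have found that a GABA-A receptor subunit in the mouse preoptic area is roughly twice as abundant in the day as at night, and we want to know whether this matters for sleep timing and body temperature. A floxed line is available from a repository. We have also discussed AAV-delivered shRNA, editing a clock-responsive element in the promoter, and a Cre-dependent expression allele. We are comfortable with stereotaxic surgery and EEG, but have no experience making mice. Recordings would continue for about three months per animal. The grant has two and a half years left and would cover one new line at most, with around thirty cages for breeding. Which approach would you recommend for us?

I would import the floxed line and replace the subunit with a constantly expressed copy in adults. Deletion alone cannot test the rhythm, and weeks of lost inhibition can kill neurons, turning your experiment into a lesion. Start with preoptic AAV-Cre plus a Cre-dependent AAV with a constitutive promoter, before paying for a mouse.

Compare control, deletion and replacement groups, with about ten to twelve mice each, using EEG and temperature telemetry. Allow three to four weeks for expression, and include constant darkness. Pilot two or three doses, aiming near the natural peak and trough. Confirm that protein is flat across four times of day, since the rhythm could arise after transcription, and that inhibitory currents persist without a day/night difference.

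Your neurons may tolerate deletion, but cell loss here alters sleep by itself. Reserve extra mice for cleaved caspase-3 and neuron counts at four, eight and twelve weeks and at your endpoint, and include AAV-Cre in wild types.

The Cre-dependent allele (Rosa26 lox-stop-lox) is the best use of your one new line if viral expression proves too variable, as Cre then deletes and replaces in the same cells. Decide early, since making and crossing it takes about eighteen months. Promoter editing takes about a year, and requires first showing that the element drives the rhythm. It acts throughout the body and development, so compensation could hide an effect, and mean expression may shift too. shRNA is a fallback if the import stalls, with more off-target risk and the same limitations as deletion.

Ask now whether the floxed line is live or frozen, as recovery adds three to four months. Thirty cages should support that colony comfortably.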